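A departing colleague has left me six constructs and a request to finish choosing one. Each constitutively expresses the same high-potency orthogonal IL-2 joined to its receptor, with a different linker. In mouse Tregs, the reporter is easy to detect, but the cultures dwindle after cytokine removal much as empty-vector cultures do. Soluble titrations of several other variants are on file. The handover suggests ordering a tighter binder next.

A quick verdict of insufficient affinity could send me in exactly the wrong direction. A strong soluble agonist can be almost silent when permanently attached to its receptor, where an attenuated one may keep working. Six linkers on one ligand never tested that possibility.

I'll pull weaker, selective variants from the file and put each on those linkers, after checking that they span the termini. The originals stay in, because reversal is thinly documented and may not hold here.

During withdrawal, I'll read phospho-STAT5 at 15–18 hours after transduction and near day three, including untransduced neighbors and starved and fed controls. I'll choose by reporter frequency on withdrawal day five divided by day one, with Bcl-2 and division tracking as confirmation.

For the old constructs, an early burst with Socs2 and Cish induction would point to feedback. A flat start without induction, despite transgene RNA, would point upstream. I'll also stain surface and total fusion, since a visible reporter doesn't prove that any receptor is available.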